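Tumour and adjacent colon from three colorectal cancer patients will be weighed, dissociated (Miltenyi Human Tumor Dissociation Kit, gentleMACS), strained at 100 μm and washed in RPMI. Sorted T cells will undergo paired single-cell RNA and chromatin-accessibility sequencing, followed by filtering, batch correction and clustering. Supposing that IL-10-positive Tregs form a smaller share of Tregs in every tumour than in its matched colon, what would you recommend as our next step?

The paired design removes much of the variation between patients, and expressing the subset as a share of Tregs makes differences in tissue weight and total yield largely irrelevant.

Could dissociation produce the difference? Tumour and colon do digest differently, but poorer release of Tregs in general cancels out of this proportion. The procedure would have to lose one Treg subset preferentially, and do so differently in the two tissues. Both subsets are small lymphocytes, receive the same treatment and pass easily through a 100 μm strainer. Some bias is possible, but nothing here suggests enough to create a substantial shift, so I would take the result as a reasonable lead.

Its scope is modest. Three concordant pairs are encouraging but cannot establish how general the pattern is. A smaller share also need not mean fewer cells, since tumours often accumulate Tregs and the IL-10-negative population may simply have expanded. The existing RNA and chromatin profiles can supply markers for both populations, which is useful because IL10 transcripts are sparsely detected.

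I recommend confirming the shift in a larger, independent set of matched tumours and colon. Staining sections for FOXP3 together with IL10 RNA and the best subset markers would give proportions, densities and locations, with the patient as the unit of analysis. If the pattern holds, proceed to functional comparison of the two subsets.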